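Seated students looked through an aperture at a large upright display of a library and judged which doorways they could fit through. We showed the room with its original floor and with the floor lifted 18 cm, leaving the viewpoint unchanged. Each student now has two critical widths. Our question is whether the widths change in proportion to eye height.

Have every student repeatedly place a line at their perceived eye level in both scenes, seated exactly as before. If its mean lies h above that scene's doorway base, similar triangles give experienced eye height H = hD/d, for simulated distance D and screen distance d. Scaling to this height predicts critical width A = kH, making A/H constant. Subtracting 18 cm from camera height need not give H, because perceived eye level can miss the vanishing point and rise with the floor. Report both subjective and geometric ratios across floors, since the prediction remains tentative.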